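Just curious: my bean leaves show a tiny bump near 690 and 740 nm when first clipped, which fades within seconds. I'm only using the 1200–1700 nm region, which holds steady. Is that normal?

Yes, that's normal. You're almost certainly seeing chlorophyll fluorescence, which has peaks near 685 to 690 nm and 735 to 740 nm. The spectrometer can't tell emitted light from reflected light, so it shows up as a little extra reflectance.

It fades because of the Kautsky effect. When the clip's bright lamp first hits the leaf, photosynthesis can't immediately use all the energy, and more is re-emitted as fluorescence. As photosynthesis and protective heat dissipation get going, the glow drops to a lower, steady level. Leaves that have been in shade or darkness show it most clearly.

The emission is essentially over by 850 nm, so it doesn't touch your 1200 to 1700 nm region, and you can carry on as you are. Just avoid leaving the clip on much longer than you need, since the lamp eventually warms and dries the leaf. If you ever use the red edge, save each spectrum after the same short delay so that the leaves are comparable.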